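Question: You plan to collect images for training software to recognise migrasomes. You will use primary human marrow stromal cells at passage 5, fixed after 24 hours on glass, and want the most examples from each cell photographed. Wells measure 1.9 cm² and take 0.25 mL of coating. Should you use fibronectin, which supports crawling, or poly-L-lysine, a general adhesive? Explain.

Model answer: One option is attractive because it promotes a process, whereas the goal is a quantity of objects. Promoting a process is an unreliable guide to yield when the same objects also arise without it.

Crawling leaves fibres that bear migrasomes, but so does the retraction of a stationary stromal cell's edge. Picking fibronectin for motility ignores this source and would give a smaller training set for the same effort.

Use poly-L-lysine. Its higher yield per cell at 24 hours is an empirical finding with limited support, probably explained by better anchoring of fibres. Apply 5 µg/cm², which here is 0.25 mL at 38 µg/mL. Photograph each cell's whole perimeter, including both small triangular migrasomes and large rounded ones, and confirm the advantage against fibronectin wells before collecting the full set.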